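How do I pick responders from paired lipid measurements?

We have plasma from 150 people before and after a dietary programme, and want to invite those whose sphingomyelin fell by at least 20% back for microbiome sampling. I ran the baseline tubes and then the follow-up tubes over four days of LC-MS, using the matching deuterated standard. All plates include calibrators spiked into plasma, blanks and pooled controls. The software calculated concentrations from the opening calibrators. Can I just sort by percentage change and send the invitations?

Recalculate the concentrations first, because your list could largely reflect injection date. Sphingomyelin calibration slopes can shift over days even with a co-eluting labelled standard. Your values are scaled by roughly the slope at injection divided by the opening slope. A 20% decline would put someone with no real change right at your cutoff, while a rise would hide real responders.

You already have what you need to check and repair this.

1. Give each calibration series its own fit, R = a + bC, where R is the area ratio and C is the added concentration. Use 1/C weights for the spiked levels.
2. Discard any series that lacks an r² above 0.99 or six standards within 25% of nominal. These are exploratory limits.
3. Match each sample and control to the surviving series closest in injection time. This is the step that matters most, and one averaged curve cannot replace it.
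4. Confirm that your blanks are negligible, then calculate C = R/b. Your intercept includes the calibrator plasma's own sphingomyelin, so subtracting it would distort every percentage change.
5. Graph the slopes and controls in run order, and work out the controls' coefficient of variation (CV) both ways. You want level controls, no jumps where the curve changes, and a CV within 25%.
6. Now recompute each person's change.

Before inviting anyone, consider the remaining noise. The relative difference between two single measurements has a standard deviation of about √2 × CV. If your corrected CV is 10%, that is about 14%, so some unchanged people will still cross your threshold. Remeasure the candidates with their two samples alternating in replicate next to a new curve. Do the same for pairs from any stretch where the controls fail.

Your slopes may turn out to be steady, but only those graphs can tell you. Next time, keep each person's tubes together and randomise their order.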